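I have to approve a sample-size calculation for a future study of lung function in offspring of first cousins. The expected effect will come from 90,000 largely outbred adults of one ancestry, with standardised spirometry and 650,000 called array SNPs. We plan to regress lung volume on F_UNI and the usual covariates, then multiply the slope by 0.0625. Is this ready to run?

We would be extrapolating from a proxy, measured in people who barely differ in the real quantity. In that position, irrelevant scatter can supply much of the predictor's spread, and the fitted line comes out too shallow however many points it has.

F_UNI follows common SNPs, whereas inbreeding depression seems to arise mostly from rare recessives. Chance homozygosity would then be my irrelevant scatter. If it halved the slope, we would budget for about four times the recruits we need.

I'll ask for F_ROH instead, since long homozygous runs are identical by descent and make even untyped rare variants homozygous. We should drop SNPs below 5% frequency and SNPs or people over 3% missingness, without imputing or pruning. Then we call runs of at least 1,500 kb and 50 SNPs, and divide each person's total kilobases by 3,000,000.

Other labs' findings are mixed, so we must check whether the F_UNI slope really is about var(F_ROH)/var(F_UNI) times the F_ROH slope. If so, the calculation gets the F_ROH slope times 0.0625, with its confidence interval.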